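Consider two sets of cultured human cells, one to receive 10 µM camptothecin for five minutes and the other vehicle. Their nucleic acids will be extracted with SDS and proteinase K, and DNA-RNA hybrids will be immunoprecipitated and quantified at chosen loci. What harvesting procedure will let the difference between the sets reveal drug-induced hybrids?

The signal counts only hybrids that survive extraction. At the pulse's end, trapped topoisomerase I holds DNA nicked, and SDS makes those nicks permanent. If nicks destabilize neighboring hybrids, which is likely but unproven, resealing should precede lysis.

Whatever the cause, immediate lysis does miss transient gains and shrink stable ones at selected loci, while drug-free recovery reveals them. Hybrids may also grow meanwhile, so the resulting signal need not equal the original gain.

Therefore, wash both sets with PBS, incubate for 15 minutes in drug-free medium, and only then lyse.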